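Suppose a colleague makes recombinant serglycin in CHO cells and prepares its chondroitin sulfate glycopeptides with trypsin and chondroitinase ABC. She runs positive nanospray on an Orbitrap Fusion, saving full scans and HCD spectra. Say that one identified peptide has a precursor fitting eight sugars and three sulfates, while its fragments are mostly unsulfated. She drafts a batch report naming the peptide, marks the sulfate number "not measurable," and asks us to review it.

The peptide assignment can stay, but "not measurable" throws away a usable result. Mostly unsulfated fragments are expected, since HCD drives off sulfate after the precursor has been weighed. They do not show that ionization did the same. On a Fusion, nanospray causes limited loss from trimmed chains of this size.

She should take the count from the full scan. Using 993.2809 + 379.1115k + 79.9568s Da, one disaccharide beyond the hexasaccharide (k = 1) and three sulfates (s = 3) add 1612.2628 Da to the peptide. The precursor must agree within 10 ppm. She should also look for a fragment at bare peptide + 212.0086 Da, which would make one of the three a phosphate.

Next she should overlay this precursor's chromatogram with those 79.9568 Da above and below it. If the lighter member of each pair is minor or elutes separately, her count holds. Otherwise she should rerun with a softer source, keeping those settings if the lighter share falls and keeping the count if it doesn't.

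Provided there is no phosphate, the report should read "at least three sulfates" now, and "three" once the check passes.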